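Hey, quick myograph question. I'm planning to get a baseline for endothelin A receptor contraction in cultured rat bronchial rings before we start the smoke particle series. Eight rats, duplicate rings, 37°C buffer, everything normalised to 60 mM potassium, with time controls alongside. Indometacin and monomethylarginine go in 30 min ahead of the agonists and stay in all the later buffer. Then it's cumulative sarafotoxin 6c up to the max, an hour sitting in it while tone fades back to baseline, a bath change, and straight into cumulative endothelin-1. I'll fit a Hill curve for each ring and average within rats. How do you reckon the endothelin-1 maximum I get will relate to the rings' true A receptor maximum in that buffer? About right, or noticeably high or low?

Let's draw the ring we want, with only A receptors responding, beside the one we have, which has just spent an hour in sarafotoxin.

We'd read high if B receptors still contributed. But tone has faded to baseline with a maximal dose of their agonist present, which is good evidence that they're desensitised. Could they recover after the bath change? Sarafotoxin dissociates slowly, internalised B receptors are largely degraded, and we go straight into endothelin-1. We'd need substantial recovery during one curve to lift a maximum that A receptors are already driving hard, and that's unlikely.

We'd read low if the first contraction tired the muscle or dampened shared signalling. However, sarafotoxin 6c barely engages A receptors, tone has reset, and the time controls will reveal general rundown that an earlier potassium reference wouldn't cancel. The two inhibitors stay in throughout, so they apply to both rings in our drawing.

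We should therefore land about right. Provided the curve reaches its plateau, the fitted endothelin-1 maximum is a fair estimate of the A receptor maximum for these cultured rings in that buffer.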